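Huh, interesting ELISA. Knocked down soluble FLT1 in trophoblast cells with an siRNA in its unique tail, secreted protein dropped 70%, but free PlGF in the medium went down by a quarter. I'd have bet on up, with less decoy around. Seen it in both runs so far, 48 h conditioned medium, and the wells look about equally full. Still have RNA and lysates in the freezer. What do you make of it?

My bet is that the cells are making less PlGF. In order, I'd consider:

1. The siRNA lowers PGF through an off-target effect. Run PGF qPCR on your frozen RNA, where a drop points to production.

2. There are fewer or less differentiated cells, which confluence can hide. Normalise to lysate protein and check CGB and GCM1.

3. With less decoy, membrane FLT1 captures more PlGF. There might also be more receptor, since an siRNA against one isoform can raise or lower the others. Suspect capture if PGF mRNA holds steady. Measure full-length FLT1 by qPCR and blot, then see whether blocking the receptor restores PlGF, checking that the blocker doesn't disturb your ELISA.

Next run, add a second tail siRNA with a different seed, and measure soluble and full-length FLT1 for each. If PlGF holds at equal knockdown, switch duplexes. If it falls again, you probably have real biology worth following.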